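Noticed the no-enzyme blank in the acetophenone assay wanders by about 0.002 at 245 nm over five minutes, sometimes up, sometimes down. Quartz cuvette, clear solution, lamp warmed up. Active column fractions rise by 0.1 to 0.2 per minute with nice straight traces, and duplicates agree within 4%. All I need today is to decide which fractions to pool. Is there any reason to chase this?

No, go ahead and pool. Even if the whole 0.002 were a steady drift, it would amount to 0.0004 per minute, or at most 0.4% of your active rates. That is well inside the 4% agreement between duplicates. A small wander in both directions is ordinary instrument noise, and there is no consistent background rate to subtract.

Plot activity against fraction number, correcting for any differences in dilution or volume assayed, and take the continuous run across the peak. A reasonable cutoff is about 10 to 20% of the best fraction's activity, so everything giving 0.1 to 0.2 per minute at the same dilution qualifies. If purity matters more than yield, use a gel or the ratio of activity to A280 to decide whether to leave out the shoulders.

Keep any borderline fractions separately on ice, since you can always add them later, and save about 20 µL of each fraction for a gel before combining. Then mix the pool gently, note its volume and assay it once. That gives you the total activity against which to judge recovery after concentrating or desalting.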